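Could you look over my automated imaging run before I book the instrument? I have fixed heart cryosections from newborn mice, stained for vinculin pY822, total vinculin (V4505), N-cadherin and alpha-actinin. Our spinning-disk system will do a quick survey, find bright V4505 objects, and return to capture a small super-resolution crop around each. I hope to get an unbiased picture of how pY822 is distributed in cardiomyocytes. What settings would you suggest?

Change the targeting channel first. In fixed newborn mouse heart, most pY822 lies in cytoplasmic puncta that V4505 misses, perhaps because phosphorylation changes vinculin's shape. Your run would collect adhesions and leave much of the real signal outside the crops, where no later analysis could recover it.

1. Have the survey find alpha-actinin-positive tissue, and enlarge the crops to hold entire cells.
2. Capture single planes or very thin stacks at high magnification.
3. Include newborn Y822F sections at identical settings, since genuine puncta disappear when the site cannot be phosphorylated. Phosphatase treatment and another phospho-antibody are less decisive substitutes.
4. Set thresholds from the negative controls, subtract background, and measure pY822 over the full myocyte area.
5. Mark junctions with N-cadherin, then calculate mean junctional intensity divided by mean cytoplasmic intensity.

Keep V4505 as a separate display channel, and turn off any filter that rejects spots lacking it. Skip the pixelwise pY822/V4505 map too. The antibodies see different pools, so their ratio is not a fraction phosphorylated.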